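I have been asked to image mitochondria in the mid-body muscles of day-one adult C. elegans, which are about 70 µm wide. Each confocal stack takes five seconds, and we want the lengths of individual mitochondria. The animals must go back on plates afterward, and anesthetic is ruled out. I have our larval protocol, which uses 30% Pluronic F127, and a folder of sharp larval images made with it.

Those larval images tell me little, because adults crawl through this gel at roughly 120 µm per five seconds. A light squeeze with 40 µm spacers would still leave about 25 µm. To reach 1–2 µm, I need substantial friction against the glass, which means flattening the worms to half their diameter or slightly less.

Compression is 1 − (bead diameter / worm diameter), and my target is 0.5–0.6. Beads of 30 µm give me 0.57, whereas 15 µm beads would burst the animals.

I will mix 30 µm polystyrene beads into 30% w/v F127 at 4°C, then apply it to a coverslip and around ten worms in 10 µL of buffer. Within two minutes, I must press the coverslip onto a single bead layer. The gel then sets at room temperature.

Adults tolerate ten minutes of this well, so I will stop there, dissolve the gel in buffer, and compare their thrashing with unmounted controls. Since results vary between labs, I will first track a landmark in several worms at five-second intervals.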